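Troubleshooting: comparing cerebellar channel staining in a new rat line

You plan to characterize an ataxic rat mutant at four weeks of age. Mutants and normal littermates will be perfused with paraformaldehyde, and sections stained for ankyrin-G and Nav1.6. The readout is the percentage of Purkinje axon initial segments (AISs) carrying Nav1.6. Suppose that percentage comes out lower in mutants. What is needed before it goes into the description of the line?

Check that the difference survives a second staining protocol. In mice, a mutant deficit seen after paraformaldehyde can be absent under other conditions, with nearly all Purkinje AISs positive in both genotypes. Hidden epitopes or a poor antibody might produce such a gap, or mutants might carry a smaller amount of channel that a faint stain misses. Allow for the same problem in rats, and test for it as follows.

1. Prepare at least three animals per genotype for each of two fixatives, paraformaldehyde and glyoxal. Keep both, since glyoxal may not suit your tissue.
2. For glyoxal, perfuse with 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, and postfix in it overnight.
3. Cryoprotect overnight in 10% sucrose and overnight in 30%. Freeze and cut at 20 µm.
4. Rehydrate in 0.05 M phosphate buffer. Block for at least two hours in 10% normal goat serum and 0.3% Triton X-100 in 0.1 M phosphate buffer.
5. Test your current Nav1.6 antibody and a different one on both fixatives, starting with the new antibody on glyoxal tissue. Apply primaries overnight at room temperature and secondaries for two hours, with three ten-minute washes after each.
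6. Use one landmark throughout. If ankyrin-G crowds the granule layer, an option is Kv1.2, which marks the basket cell pinceau around the Purkinje AIS. First confirm that both rat genotypes have pinceaux.
7. Blind to genotype, score positive fraction and unsaturated AIS intensity for each animal.

Matching fractions would not show that channel amounts are equal, and any statement about function needs sodium current recordings. If the fractions converge but mutants remain dimmer, describe the line as having reduced Nav1.6 signal. List fewer positive AISs as a phenotype only if the gap persists under a second protocol that labels nearly all control AISs.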